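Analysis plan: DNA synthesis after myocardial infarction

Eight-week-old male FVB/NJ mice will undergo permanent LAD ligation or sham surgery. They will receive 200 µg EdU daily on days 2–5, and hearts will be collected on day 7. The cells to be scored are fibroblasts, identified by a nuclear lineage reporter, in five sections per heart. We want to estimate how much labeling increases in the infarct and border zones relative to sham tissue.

EdU marks only cells replicating soon after an injection, so dosing must coincide with the target population's activity. This causes trouble for cardiomyocytes, which appear to peak around days 12–15 in this model, at only about 0.5% of border and 2% of infarct nuclei. First-week dosing captures a tenth of that or less.

Our target is fibroblasts, which proliferate most during the first week, so the schedule stands. We will calculate 100 × EdU-positive reporter nuclei / all reporter nuclei by zone and compare groups, using mice as replicates.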